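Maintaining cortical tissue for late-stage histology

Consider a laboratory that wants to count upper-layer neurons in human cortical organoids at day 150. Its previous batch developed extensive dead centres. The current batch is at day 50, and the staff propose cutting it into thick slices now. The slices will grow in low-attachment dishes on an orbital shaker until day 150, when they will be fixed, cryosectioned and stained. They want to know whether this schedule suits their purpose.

Cutting far ahead causes trouble when living slices must later adhere to coated glass. After days in suspension they can fail to attach, so outgrowth cultures are plated within 1–3 hours of sectioning, even at the price of a necrotic core. In this example, however, the tissue stays on the shaker until fixation. It never has to attach while alive, and the proposed schedule is appropriate.

Early slicing shortens the distance that oxygen and nutrients must diffuse. Keeping these organoids whole would sacrifice interior tissue for no benefit. The usual procedure therefore applies.

1. Select healthy organoids with well-formed cortical regions, and prepare sterile tools and solutions.
2. Embed them in 3% low-melt agarose that has cooled to about 37°C, and allow the blocks to set.
3. Section on a vibratome in ice-cold buffered saline. Slices for prolonged suspension culture are commonly about 500 µm thick.
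4. Free the slices gently from the agarose and move them into warm medium with a wide-bore pipette.
5. Allow them to recover in the incubator, then maintain them on the shaker in low-attachment dishes with regular feeding.
6. Inspect them at each feed. Slices thicken as they grow and may need cutting again at roughly monthly intervals.
7. At day 150, fix, cryoprotect, section and stain the tissue. Count neurons in comparable regions, and record which organoid supplied each slice.

The benefit varies with the cell line and the size of the tissue. It can be checked by fixing a few slices partway through culture and staining for cell death. A dying interior suggests that the slices have become too thick.

Mounting the final cryosections on glass slides does not alter this reasoning, because fixed sections are held by the slide's surface treatment and need no adhesive activity from living cells.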